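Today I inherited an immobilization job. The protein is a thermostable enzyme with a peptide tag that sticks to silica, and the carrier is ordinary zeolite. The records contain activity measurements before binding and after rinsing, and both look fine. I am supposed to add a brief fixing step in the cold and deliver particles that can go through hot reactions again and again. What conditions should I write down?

My default should be glutaraldehyde at a final 10%, with 1.5 hours of rotation at 4 °C. For 5 mg of carrier holding about 20 µg of enzyme, that means 60 µL of pH 6 phosphate and 40 µL of 25% stock, with three buffer rinses afterward.

It feels harsh, but too little is the likelier mistake. The tag can let go, and the mineral has no amines to react with, so everything depends on a continuous mesh of protein. With so little time in the cold, I could forfeit around half the bound activity to elution at 0.5%, and perhaps a fifth at 3%.

Rinsing would hide that weakness. I need three room-temperature challenges with 1 M betaine at pH 6, lasting five minutes each, alongside unfixed particles. Comparing eluates and solids with the starting activity will separate release from apparent inactivation.

These expectations have a slim basis. If there is spare protein, I will try lower doses too, keeping the weakest that gives active particles and inactive eluates.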